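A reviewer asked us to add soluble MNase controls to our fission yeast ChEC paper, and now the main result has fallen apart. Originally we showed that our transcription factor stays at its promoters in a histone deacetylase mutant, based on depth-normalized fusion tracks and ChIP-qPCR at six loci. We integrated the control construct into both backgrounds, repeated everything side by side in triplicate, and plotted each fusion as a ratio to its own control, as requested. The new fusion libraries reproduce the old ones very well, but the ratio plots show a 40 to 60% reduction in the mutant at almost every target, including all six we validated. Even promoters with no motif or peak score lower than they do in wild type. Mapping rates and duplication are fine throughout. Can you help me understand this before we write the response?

Your result may well stand. The fusion data reproduce, ChIP agrees, and unbound promoters also fall, so the drop most likely comes from the denominator: soluble MNase gives more promoter signal in the mutant. A doubling there would mimic halved binding.

Losing the deacetylase could make promoters more accessible. Free MNase would report that, while a tethered enzyme need not respond proportionally. It could also raise control expression and digestion by derepressing the construct's promoter or integration site. Depth normalization cancels a uniform increase, but not a changed cutting pattern.

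Plot the two controls alone, confirm identical scaling, compare fragment sizes, and blot for free MNase and the fusion in both backgrounds. Equal protein and digestion with higher promoter signal favor accessibility. More protein or shorter fragments favor dose, which a short calcium time course or a different promoter or locus could help you match.

If tracks or protein levels differ, first renormalize within each library, where enzyme dose and digestion are shared. For each gene, divide signal in the 500 bp upstream of the start site by that in the 500 bp centered on its transcription end site, and compare log2 ratios between genotypes. Score free MNase separately, expecting low, similar values in both. This reference comes from budding yeast, so check that your gene ends are accessible, unbound and not selectively altered by the mutation.

Then compare targets as a group with unbound promoters of similar wild-type accessibility in each replicate. If both behave alike, there is no evidence of target-specific loss. Any extra drop at targets that the control doesn't share could be real and should be reported.

In the response, show the requested ratios, separate fusion and control tracks, and these comparisons, with ChIP-qPCR as independent support. If doubt remains or gene ends prove unsuitable, spike-in ChIP-seq would test occupancy without either denominator.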